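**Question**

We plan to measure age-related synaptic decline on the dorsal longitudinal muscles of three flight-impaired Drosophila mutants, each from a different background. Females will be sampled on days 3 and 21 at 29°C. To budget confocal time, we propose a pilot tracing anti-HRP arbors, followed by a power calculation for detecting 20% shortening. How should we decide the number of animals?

**Model answer**

The calculation assumes that a structure's size reports its condition. Where an outward sign can persist through an underlying failure, it understates damage, and replication only makes the wrong measure more precise. Likewise, a freezing additive can hold a protein's light scattering steady after thawing even though almost none remains soluble.

Here the outward sign is neuronal membrane, which HRP labels with or without intact synapses. A well-powered experiment could find no shortening and wrongly pronounce all three mutants healthy. Such arbors often lengthen or stay level, and the direction can differ between backgrounds.

Base the sample size on the fraction of boutons retaining Synapsin and dPak, which declines much more consistently. Pilot all three stains at both ages in every mutant and its own background, identifying boutons by HRP alone. Calculate each marker's positive percentage per animal. Then use the between-animal variation and the mutant's excess decline to power a genotype-by-age interaction for each line.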